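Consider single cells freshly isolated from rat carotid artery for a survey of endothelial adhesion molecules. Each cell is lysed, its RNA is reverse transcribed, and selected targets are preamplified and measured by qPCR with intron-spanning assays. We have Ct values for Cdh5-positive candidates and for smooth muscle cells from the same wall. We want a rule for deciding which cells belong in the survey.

Each cycle roughly doubles the product, so expression is E = 2^(LoD − Ct), where the detection limit LoD is typically 24 and undetected reactions are assigned zero.

Let a muscle cell contribute M copies of Myh11, and an endothelial cell a trace b, whether transcribed or carried over. After preamplification, both may be detectable. A rule demanding absence then rejects every cell.

Their Ct values, however, differ by log2(M/b). A mixed doublet contributes M + b and therefore resembles muscle. Level thus separates what detection cannot.

A boundary equally distant in fold terms is √(Mb), which corresponds to:

Cutoff Ct = (median candidate Ct + median muscle Ct) / 2.

Provided this lies in a clear gap, retain candidates above it or without signal, and leave overlaps unclassified.

One gene cannot validate its own boundary. Check for endothelial Adgrf5 and Adgrl4 and for low or absent Lgr6 and Mrgprf, verifying their specificity in rat.

The premise of detectable b comes from limited mouse aortic evidence, so plot both rat populations first. If widespread background is absent, simple exclusion suffices.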